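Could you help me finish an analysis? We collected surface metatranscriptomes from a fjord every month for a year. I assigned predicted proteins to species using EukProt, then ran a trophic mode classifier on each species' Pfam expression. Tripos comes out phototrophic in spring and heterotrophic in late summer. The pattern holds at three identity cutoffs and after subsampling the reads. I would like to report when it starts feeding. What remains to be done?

Repeat the binning with a second database, such as PhyloDB, keeping the search settings and classifier identical. A bin captures only transcripts resembling its reference, so reference gaps look like unexpressed genes and can create or erase a seasonal switch. Your cutoff and depth checks all inherited the same gaps.

Plot both sets of monthly calls together. Within each bin, sum transcripts per million by KEGG pathway and compare photosynthesis with digestion. Report a predicted shift only if both databases show it and the pathways fit. Confirming it requires feeding measurements.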